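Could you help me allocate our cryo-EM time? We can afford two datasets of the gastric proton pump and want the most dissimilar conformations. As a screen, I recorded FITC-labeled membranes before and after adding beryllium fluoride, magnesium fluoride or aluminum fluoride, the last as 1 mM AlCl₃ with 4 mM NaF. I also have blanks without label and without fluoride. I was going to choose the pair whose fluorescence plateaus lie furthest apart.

Make the choice without the aluminum plateau. That mixture strongly quenches FITC, apparently regardless of conformation, so it could win your screen without offering a different structure. Each blank omits either the dye or the complex and would give no warning.

First, record authentic E2P using 5 mM MgCl₂ and 5 mM phosphate. Then compare the beryllium and magnesium percentage changes with it. If beryllium rises alongside E2P while magnesium falls, image those two. Should the aluminum state matter to you, assess it separately by radiolabeled antagonist binding or a later structure.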